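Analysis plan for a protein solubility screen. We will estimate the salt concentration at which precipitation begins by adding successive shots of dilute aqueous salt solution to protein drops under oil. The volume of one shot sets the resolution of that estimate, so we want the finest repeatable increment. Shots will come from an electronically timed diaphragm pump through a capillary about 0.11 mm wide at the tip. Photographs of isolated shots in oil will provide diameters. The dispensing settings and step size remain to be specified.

We will start at maximum pump pressure and 10 ms, then find the shortest stable pulse. This should give increments near 25 nL. Reducing pressure would require longer pulses and roughly double the smallest increment, coarsening the precipitation threshold without reducing relative scatter.

Because that volume is established for only one pump design, we will repeat the search at a lower pressure with our own capillary and salt solution, sizing round, intact replicates by V = πd³/6. We will adopt full drive if its stable drop is smaller, and otherwise the steadier setting that reaches our increment. Added salt will be calculated from the measured volume.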